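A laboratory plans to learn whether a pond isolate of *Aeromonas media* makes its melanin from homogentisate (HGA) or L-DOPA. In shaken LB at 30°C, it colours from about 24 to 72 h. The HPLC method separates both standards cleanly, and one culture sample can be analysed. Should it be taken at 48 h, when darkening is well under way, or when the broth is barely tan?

Confusing the two compounds is the familiar fear, but clean separation removes it.

The real choice is how long to let a process run before looking once. Effects that arise early often fade, leaving a late observer to underestimate them. In yeast, silenced chromatin initially shuts out an induced polymerase, but prolonged exposure lets transcription leak through and disguises the barrier.

Here the fading quantity is free HGA, which probably oxidizes well before its products finish forming pigment. At 48 h it could be absent. L-DOPA, which occurs even in unpigmented *Aeromonas*, might then get the credit.

Choose the barely tan broth, and add no waiting period. In the strain on which this advice mainly rests, HGA peaks at first colour and is very low just 12 h before or after. Pellet the cells, add 100 µL of glacial acetic acid per mL of supernatant, spin again and freeze. Look for HGA at 290 nm, confirming it with a spike.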